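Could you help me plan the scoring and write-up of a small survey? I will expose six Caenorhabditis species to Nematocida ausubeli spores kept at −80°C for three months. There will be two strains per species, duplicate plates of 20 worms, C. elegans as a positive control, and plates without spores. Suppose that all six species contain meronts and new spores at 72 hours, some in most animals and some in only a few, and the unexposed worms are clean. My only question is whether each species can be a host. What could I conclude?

You could conclude that all six are hosts. Frozen stock becomes a concern when a species appears uninfected. After a month at −80°C, N. ausubeli can fail in barely susceptible Oscheius tipulae while still infecting essentially every C. elegans, so a good permissive control cannot vouch for a negative. In the outcome you describe, every species becomes infected. There is no negative to misread, and positives from frozen spores count.

Run the survey in the ordinary way.

1. Prepare uninfected L4 larvae or young adults of every strain, and put 20 on each 6 cm plate. Keep your two strains and duplicate plates, since strains of one species can differ sharply.

2. Thaw the stock, mix it and count the spores. Give each exposed plate 5 million spores in 100 µl of water, including the C. elegans plates.

3. Give the spore-free plates the same volume of water. Clean worms on these plates support the conclusion that the infections came from your inoculum.

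4. Incubate for 72 hours at 23°C, then examine the animals for meronts and spores. Look for parasites inside host cells, because spores lying in the gut lumen may simply have been swallowed.

5. Record infected and total animals for every plate, and photograph clear examples from each species. A few unmistakably infected worms are enough to show that a species can be a host.

6. State the dose, temperature, scoring time and three months of storage in your methods. Present the counts as what this inoculum produced under those conditions.

The species with few infected animals need no special treatment, because your question is whether infection is possible, and those animals answer it. With that outcome, report all six species as hosts and finish the survey without purifying fresh spores.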